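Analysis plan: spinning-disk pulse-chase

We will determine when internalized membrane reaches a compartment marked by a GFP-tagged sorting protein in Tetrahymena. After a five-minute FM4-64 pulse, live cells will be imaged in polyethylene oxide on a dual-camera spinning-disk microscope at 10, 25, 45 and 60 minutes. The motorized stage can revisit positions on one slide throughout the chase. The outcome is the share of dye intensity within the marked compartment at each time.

Each time point will use a fresh mount from the labeled suspension. Revisiting one slide would confound transport with a mounting artifact: apparent multivesicular phagosomes, which accumulate FM4-64 and appear in more cells the longer they stay immobilized, particularly in polyethylene oxide. Dye collecting in GFP-negative bodies could then resemble departure from the marked compartment.

Before acquisition, a pilot mount will establish the maximum slide age and the exclusion rule. The operator will view only the dye camera and search the full depth of each cell for phagosome-sized bodies enclosing smaller vesicles, distinguishing them from ordinary food vacuoles and posterior endosome clusters. Only cells with few or none will be recorded and scored. Every rejection will be logged with its time since mounting.

Both channels will be captured simultaneously in single planes and thresholded independently. The score will be dye intensity inside both masks divided by dye intensity inside the dye mask.

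Because the size of this bias is unmeasured, we will also compare fresh and older mounts at the 45-minute chase point.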